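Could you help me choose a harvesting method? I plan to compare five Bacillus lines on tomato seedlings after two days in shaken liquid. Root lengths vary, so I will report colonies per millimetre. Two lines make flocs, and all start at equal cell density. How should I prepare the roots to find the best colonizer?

Uneven root size is the usual worry, but dividing by length addresses that. I would watch instead for growth that breaks off during collection. When the target sits in a fragile structure, handling can manufacture a difference. A crab's hormone-storing organ can look emptied at the molt merely because dissection leaves its richest patches behind.

Your fragile structure is the thick biofilm that floc-formers can build. Rinsing shears it off, so your best line could look mediocre.

Dip each root slowly twice in fresh medium, and leave any clinging clumps. Photograph extras before and after. Vortex harvested roots for five minutes with glass sand in 1 mL of saline, check that clumps have dispersed, and plate. Separately, give six colonized seedlings per line a sterile neighbour in fresh medium for 48 hours, then count the neighbours. Prefer that ranking if the two conflict and the photographs reveal heavy losses.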